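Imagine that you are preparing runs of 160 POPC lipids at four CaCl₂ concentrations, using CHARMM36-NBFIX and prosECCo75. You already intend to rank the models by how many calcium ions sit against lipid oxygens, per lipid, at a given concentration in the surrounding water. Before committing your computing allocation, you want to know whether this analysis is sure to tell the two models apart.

Yes, with adequately sampled runs it separates these models on POPC. NBFIX binds far fewer calcium ions than prosECCo75, a gap that their similar density profiles barely show. The explanation for that similarity is still unresolved, but the count does not depend on it.

1. Select every phosphate and carbonyl oxygen, because these are the sites that define calcium binding to POPC. If you reuse the script with phosphatidylserine, add its carboxylate oxygens and drop the expectation that NBFIX binds less.
2. Mark an ion as bound when it is within 0.325 nm of any selected atom. This distance is the first minimum of the radial distribution function, so it encloses direct contacts. Score each ion once, since one calcium can touch several oxygens.
3. Follow individual ions and confirm repeated binding and release, because trapped ions also give a steady count. Both of your models exchange calcium on POPC, unlike uncorrected CHARMM36, which holds it for microseconds. Allow more time for prosECCo75, whose longest contacts last roughly ten times as long as those of NBFIX.
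4. Average the equilibrated count over time and divide by 160, so that the result can be compared across membrane sizes.
5. Plot it against the concentration measured far from the bilayer, because equal amounts of added salt need not leave equal amounts in solution. Expect prosECCo75 to fall a little short of the experimental isotherm and NBFIX to fall shorter still.
6. Include a salt-free run for each model and calculate how calcium shifts the headgroup α C–H order parameter. Comparison with NMR at matching bulk concentration gives a check that needs no cutoff. The NBFIX shift is too small, and prosECCo75 does better.

Commit the allocation, and let the bound ions per lipid decide the ranking.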